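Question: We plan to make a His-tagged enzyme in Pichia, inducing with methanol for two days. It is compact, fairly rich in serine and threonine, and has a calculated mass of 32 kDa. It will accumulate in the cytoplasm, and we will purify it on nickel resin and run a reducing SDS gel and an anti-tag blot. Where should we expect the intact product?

Best answer: You will be recognising a protein by how far it travels, which becomes unreliable when opposing changes let different molecules reach the same place. With yeast, serine and threonine bring one such case to mind. A secreted, disordered protein can be cut by proteases, yet carry enough O-linked mannose for its fragments to run above the whole chain's calculated mass.

That disguise requires passage through the secretory pathway, where the sugars are attached. Your enzyme stays in the cytoplasm and never meets that machinery, so there is no secretory glycosylation to offset lost length. A substantial truncation should move it down the gel in the ordinary way.

Expect a tag-positive band near 32 kDa. Run your gel and blot as planned, and pool the cleanest fractions containing that band.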